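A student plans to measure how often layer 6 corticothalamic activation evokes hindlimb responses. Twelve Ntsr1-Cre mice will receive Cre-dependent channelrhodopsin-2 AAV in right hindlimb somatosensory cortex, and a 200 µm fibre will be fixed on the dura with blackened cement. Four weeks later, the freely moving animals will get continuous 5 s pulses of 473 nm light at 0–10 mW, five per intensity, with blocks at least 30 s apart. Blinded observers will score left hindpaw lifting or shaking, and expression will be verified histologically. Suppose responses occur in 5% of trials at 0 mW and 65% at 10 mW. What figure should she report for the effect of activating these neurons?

The 0 mW trials measure spontaneous lifting and shaking in the same implanted animals, so the raw 65% needs that baseline removed. The remaining question is whether light could produce much of the increase without acting through channelrhodopsin.

Heating is physically plausible. Ten milliwatts through a 200 µm fibre gives about 320 mW/mm² at the tip, and a continuous 5 s pulse might warm the nearest tissue by roughly a degree or two. That can modestly alter firing, often suppressing it. To explain this result, however, mild local warming would have to produce overt movements of the opposite hindpaw in more than half of trials. That is unlikely compared with direct excitation of an opsin-expressing population in the corresponding sensory cortex. Warming of the dura, if felt, should prompt behaviour directed at the head.

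A visible flash could also startle the mouse. Blackened cement limits leakage, provided the fibre connection is covered too, and visual startle generally causes freezing, orienting or whole-body movement. It is a poor explanation for frequent lifting or shaking of one hindpaw. Neither effect is measured by the 0 mW trials, so identically illuminated mice expressing only a fluorophore would provide the formal confirmation. Their response rate would be expected to stay near baseline.

She should report an increase of about 60 percentage points in response probability, from 5% to 65%, for 5 s of stimulation at 10 mW, with a confidence interval calculated across mice and the intermediate intensities shown alongside. The figure should be described as the effect of photostimulation relative to no light in channelrhodopsin-expressing mice, with activation of layer 6 corticothalamic neurons very likely accounting for nearly all of it.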